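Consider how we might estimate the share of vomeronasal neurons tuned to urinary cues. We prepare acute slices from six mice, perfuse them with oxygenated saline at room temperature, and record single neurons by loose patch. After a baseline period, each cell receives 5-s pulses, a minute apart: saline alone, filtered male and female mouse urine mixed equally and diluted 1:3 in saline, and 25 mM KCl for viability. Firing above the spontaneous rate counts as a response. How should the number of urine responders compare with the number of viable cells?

We would expect urine responders to be a subset of viable cells, since each neuron expresses only one or a few receptors. However, we must consider what else the stimulus contains. Mouse urine typically carries roughly 150 to 300 mM potassium, so a three- to fourfold dilution leaves about 40 to 100 mM. That exceeds the 25 mM we chose precisely because it makes any healthy neuron fire. Urea, still at hundreds of millimolar, adds a substantial osmotic load. Filtration removes neither, and the saline pulse controls for neither.

A 5-s pulse of this mixture should therefore depolarize neurons whatever receptors they express, and even a brief burst before depolarization block would count as a response. To measure tuning, we should dilute the urine about 1:100 or more and compare it with artificial urine matched for salts, urea and osmolarity. As designed, we should find nearly as many urine responders as viable cells, and that ratio will not tell us the share tuned to urinary cues.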